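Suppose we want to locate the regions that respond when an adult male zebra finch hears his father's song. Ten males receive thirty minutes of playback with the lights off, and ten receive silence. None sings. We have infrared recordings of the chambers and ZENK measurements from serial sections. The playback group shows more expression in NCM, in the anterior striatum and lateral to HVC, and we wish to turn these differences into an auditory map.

ZENK reflects recent neural activity, whatever caused it. Hearing induces it, but so does hopping, particularly around the song nuclei. Since expression can saturate, approximate each region by

log(expression) = a + b × log(1 + movements) + c × playback,

where playback is 0 or 1. Subtracting the group means gives

difference = c + b × D,

where D is the group difference in mean log(1 + movements). The simple contrast therefore isolates hearing only if b or D is zero. Darkness guarantees neither, because song provokes hopping anyway. Fitting the equation helps only when the groups overlap in movement.

It follows that we should bring D near zero by selection. Count hops, steps and wing movements blind to treatment, including the preceding hour. Derive a cutoff from resting controls without consulting expression, and compare only awake, silent birds below it. Analyze movers separately and report exclusions, since calm birds may be less responsive.

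If a fraction p qualifies, testing N birds leaves pN. Retaining n thus requires N = n/p. Losing half means testing twenty to keep ten, although that rate is poorly established and needs checking against our recordings.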